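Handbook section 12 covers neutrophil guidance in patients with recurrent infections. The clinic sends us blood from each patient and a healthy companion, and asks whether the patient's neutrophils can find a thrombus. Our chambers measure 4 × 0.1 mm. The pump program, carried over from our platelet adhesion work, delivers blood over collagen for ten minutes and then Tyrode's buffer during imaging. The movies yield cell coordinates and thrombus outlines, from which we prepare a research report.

The pump program removes the blood just as tracking begins. Healthy neutrophils then slow down and lose their upstream preference, so they can look defective. Finished thrombi are insufficient, probably because attractant release depends on arriving platelets. Use this procedure instead.

1. Coat with 0.2 mg/mL fibrillar collagen. Fibrinogen, fibronectin and von Willebrand factor do not support the large thrombi or upstream crawling needed.
2. Use hirudinated blood within three hours. Add 1 µM DiOC6 and 2 µg/mL Hoechst to it, so that cells are visible without rinsing.
3. Set wall shear γ to 100 s⁻¹, since guidance is less reliable at 200 s⁻¹ and rolling dominates at 300–500 s⁻¹. For width w and height h, Q = γwh²/6 gives 40 µL/min. Load 1.2 mL plus dead volume.
4. Grow thrombi for ten minutes, then film for twenty **with whole blood flowing at the same rate**. This step matters most. Pausing also removes direction, and plasma cannot be assumed to replace blood.
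5. Segment thrombi at successive times, because their edges advance.
6. Separate out rolling cells by track appearance and speed distribution, because flow carries them downstream. For crawlers, measure speed, each step's angle to flow, and distance from cell center to nearest thrombus edge.
7. For each donor, place equally many random tracks, matched in length and speed, in the same field. Their distances show what chance produces.
8. Confirm upstream bias and closer-than-random positions in the healthy sample before interpreting the patient's. Otherwise, check flow, shear and thrombus growth first. Some healthy donors lack clear proximity. Ask about aspirin, which can remove direction while sparing speed.
9. Run washout in another channel as a negative control. Evidence for the slowing is limited, so establish its size in our chambers.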